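In nucleotide gene trees with many close relatives, FastTree's SH-like supports can average much higher than IQ-TREE's SH-aLRT supports. If you select loci by mean support, switching to FastTree with the same cutoff can nearly disable the filter. A cutoff that keeps about half the loci with IQ-TREE can keep about nine in ten with FastTree. More thorough searching does not close the gap.

One possible explanation is that FastTree's simpler model fits less well and overstates support. Another is that the programs handle identical sequences and near-zero branches differently.

The gap occurs in core genes of Stenotrophomonas and its relatives, with FastTree 2.1.10 and IQ-TREE 1.6.3 in GET_PHYLOMARKERS. Its size and direction shouldn't be assumed for proteins or deeper divergences. In general, a cutoff need not transfer between programs that compute support differently, so by default keep the program for which it was set.

1. Build gene trees in IQ-TREE with ModelFinder, `-fast` and SH-aLRT supports. This keeps the filter selective but is slower. With default searches, using IQ-TREE for both the gene trees and the species tree can take about six times as long as using FastTree.
2. Average each tree's internal branch supports on a 0–1 scale, dividing IQ-TREE's values by 100, and keep loci scoring at least 0.7. This cutoff is workable, though not an established optimum.
3. Check the fraction retained, since a filter that passes nearly everything does little. Report it with the program and cutoff. Do not assume that keeping fewer loci gives a more accurate species tree.

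If you need FastTree's speed, first run 30–50 of your loci through both programs, put the supports on the same scale, and compare pass decisions and locus rankings.

If the decisions agree, use FastTree with the same cutoff. If scores shift but rankings agree, the first thing to try is adjusting the FastTree cutoff to match IQ-TREE's decisions. Such recalibration isn't an established fix, so verify it on other loci. If rankings differ substantially, no cutoff will select the same loci, so stay with IQ-TREE.

FastTree is reasonable for a quick overview to spot redundant genomes or major groups, and it needs no recalibration when supports play no part in selecting or weighting loci. When an IQ-TREE cutoff decides which loci you keep, use IQ-TREE unless you have confirmed that FastTree makes the same choices on your data.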